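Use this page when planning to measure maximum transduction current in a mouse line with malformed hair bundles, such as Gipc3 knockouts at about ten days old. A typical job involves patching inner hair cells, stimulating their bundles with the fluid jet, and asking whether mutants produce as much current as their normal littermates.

1. Raise the sinusoid toward flat peaks without separating rows, because split bundles can lose current.
2. Give a burst, a step toward the tallest row, and an identical burst. Young Gipc3-knockout inner hair cells give more afterward. Our bet is that the sinusoid alone leaves channels shut.
3. In other lines, treat the step as a first try. Check that any gain disappears without it and that the bundle recovers.
4. Treat controls identically and report both currents, since the first alone can hide a difference.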